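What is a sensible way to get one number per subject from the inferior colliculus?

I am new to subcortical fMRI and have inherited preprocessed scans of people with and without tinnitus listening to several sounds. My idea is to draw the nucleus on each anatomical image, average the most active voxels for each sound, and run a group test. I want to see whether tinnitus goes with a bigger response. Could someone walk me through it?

Get several numbers per subject, because your pipeline can show a tinnitus increase that disappears when the same scans are analyzed with a template and one fixed voxel set. At 2 mm resolution, a template colliculus has roughly 30 voxels, so the top tenth is about three. The outline seems to be the biggest influence, and it can affect patients more, so you cannot count on bias canceling. Even masks that overlap well can disagree.

1. Make two sets of outlines, one from an atlas template and one drawn with group labels hidden. Write down your primary analysis before looking at results.
2. Inside each outline, pick the top 10% by each sound's t-statistic. Separately, pick the top 10% by one F-test of all sounds against baseline. Use the latter for connectivity and comparisons between sounds, so that the voxels stay the same.
3. Guard against selection bias by also averaging the whole mask or choosing voxels from independent runs.
4. Convert every version to percent signal change: 100 × mean condition coefficient / mean baseline signal in the same voxels.
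5. Report both group means and their difference with a confidence interval for each version, keeping subjects and model identical. Alter the outline or the selection, one at a time, to see which is responsible for any change.
6. Take each subject's hand-drawn value minus their template value and compare this between groups. That directly tests whether the outline affects the groups differently. One significant result beside one nonsignificant result does not.
7. If versions conflict, compare the groups on mask volume, registration quality and temporal signal-to-noise, and check that the chosen voxels sit inside the colliculus.

Be firm only when direction and rough size hold across outlines. Otherwise, label the result method-dependent, or provisional if you tried just one.

The evidence here is slim and the cause unknown. Bigger drawings might capture vessels or neighboring tissue, while templates might miss misaligned peaks, so neither is established as correct and there is no correction factor. Even a consistent increase could reflect reduced sound tolerance rather than tinnitus itself.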